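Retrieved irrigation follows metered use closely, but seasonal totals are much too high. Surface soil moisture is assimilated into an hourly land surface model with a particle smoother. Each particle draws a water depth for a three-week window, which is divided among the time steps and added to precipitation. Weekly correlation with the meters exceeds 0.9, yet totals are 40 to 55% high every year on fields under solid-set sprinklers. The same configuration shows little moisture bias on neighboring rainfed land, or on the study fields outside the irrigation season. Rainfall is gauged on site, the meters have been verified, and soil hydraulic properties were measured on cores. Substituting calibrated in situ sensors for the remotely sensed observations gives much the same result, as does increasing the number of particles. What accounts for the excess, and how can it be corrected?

The likeliest cause is dividing the water among all time steps. This turns sprinkler sets into continuous drizzle, which can leave the modeled soil systematically drier, probably because more evaporates from the canopy and surface. The smoother then needs extra water to match the observed moisture, inflating totals while preserving correlation. An offset of just 0.01 by volume can shift totals by 20% or more.

This may not hold in every model, so run the metered volumes without assimilation, once spread evenly and once as realistic sets. Compare evaporation losses and mean moisture at the observation times. If the even run is drier, increase its water until they match. Needing 40 to 55% more would account for your excess.

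Correct it by applying each particle's depth in discrete events at the system's actual rate and time of day, typically 3 to 8 mm per hour for several hours. Take timing from pump logs or the in situ sensors, or let particles draw start times and intervals and report the spread across schedules. If that is impractical and interception explains the gap, add the water below the canopy and allow separately for real spray and interception losses.

If bias remains, check two things:

- Modeled drydowns that are too fast indicate excessive crop water use or wet-end drainage. Check leaf area and rooting depth for the former, and conductivity if losses continue overnight.
- A high prior can inflate totals because wet topsoil responds little to extra water. Shift the prior, and if totals follow it, add deeper observations.

Validate seasonal totals on a withheld season before considering any empirical scaling.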